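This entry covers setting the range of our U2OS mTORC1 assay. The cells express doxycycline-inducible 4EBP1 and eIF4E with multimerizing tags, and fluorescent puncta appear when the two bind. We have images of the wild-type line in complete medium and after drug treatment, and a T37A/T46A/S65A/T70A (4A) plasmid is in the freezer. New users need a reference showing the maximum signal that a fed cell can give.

1. Build the maximum-signal reference by changing every 4EBP1 serine and threonine to alanine. The stored 4A construct still gains puncta upon mTORC1 inhibition, so it reads too low in fed cells and cannot serve as a counter-screen. Replacing the RAIP docking motif (residues 13–16) with alanines is a less characterized alternative.
2. Make a companion that keeps T37, T46, S65 and T70 but loses the other serines and threonines. A wild-type response shows that heavy mutation does not force clustering.
3. Include Y54A/L59A, which disrupts eIF4E binding, to expose unrelated aggregation.
4. Give each line vehicle or 50 nM Torin1 for about 12 hours, since puncta develop over hours.
5. Titrate doxycycline and compare matched fluorescence bins, because expression affects clustering. Score about 50 cells in each of three replicates for more than ten puncta, adjusting this cutoff to background.
6. Accept the reference only if it scores equally high under both treatments. Inhibited wild type should be roughly 70–90% positive.

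Results differ between laboratories, so run 4A alongside and measure its response yourself.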